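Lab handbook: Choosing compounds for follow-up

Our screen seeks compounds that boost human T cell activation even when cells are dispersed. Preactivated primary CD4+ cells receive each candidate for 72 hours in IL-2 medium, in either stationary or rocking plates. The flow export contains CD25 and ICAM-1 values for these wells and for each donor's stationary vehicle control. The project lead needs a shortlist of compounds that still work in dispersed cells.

1. Rerun with a rocked vehicle control before rejecting anything. Rocking alone can lower CD25 and ICAM-1 despite prior activation and IL-2. An effective compound might only lift rocked cells back to the stationary baseline and so appear inactive.

2. Use one activated batch per donor, with matching plates, volumes and densities, because geometry also affects contact.

3. Stain at 0, 48 and 72 hours. Export intensity for all live singlets as well as percent positive, which can miss dimming.

4. Compute log2(rocked vehicle / stationary vehicle) per donor and marker. Expect a negative number, but verify it, since evidence is limited and varies between labs.

5. Build the shortlist from log2(compound / vehicle), calculated separately for rocked and stationary plates and compared within donors. This scores each response from its proper baseline.

6. Check clustering and viability, because the cells must be both dispersed and healthy.

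7. Retest candidates in stationary wells with LFA-1 blocked before calling them contact independent. If the baseline fell, differences under rocking reflect motion, contact and activation together.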